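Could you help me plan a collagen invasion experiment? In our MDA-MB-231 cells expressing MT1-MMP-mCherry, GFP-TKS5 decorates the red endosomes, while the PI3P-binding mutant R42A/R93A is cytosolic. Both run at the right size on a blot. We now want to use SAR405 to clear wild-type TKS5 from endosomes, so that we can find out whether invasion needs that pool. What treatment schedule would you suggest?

First check that SAR405 clears that pool, or unchanged invasion will tell you nothing about it. Your mutant disables two functions. R42A eliminates detectable lipid binding yet largely spares MT1-MMP association and recruitment. R93A mostly spares lipid binding but eliminates both of those. Removing PI3P could therefore leave plenty of TKS5 behind.

Compare both single mutants by lipid strip, MT1-MMP co-immunoprecipitation and endosomal intensity at matched expression. Also image wild type through 15 minutes of 6 µM SAR405. If most signal stays, build the invasion experiment around replacing endogenous TKS5 with each single mutant, checking invadopodia too.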